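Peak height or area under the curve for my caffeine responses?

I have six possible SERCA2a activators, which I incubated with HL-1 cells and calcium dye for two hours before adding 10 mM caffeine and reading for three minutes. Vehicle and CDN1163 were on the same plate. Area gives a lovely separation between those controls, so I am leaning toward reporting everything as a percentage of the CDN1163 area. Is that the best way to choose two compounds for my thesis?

Use peak height, and divide by vehicle. Much of that lovely separation probably comes from a long tail in your CDN1163 wells, which you can see by overlaying the control traces.

After two hours, high doses of CDN1163 can make the decay more than ten times slower. With caffeine present, the store cannot retain calcium, so the fall mostly reports extrusion through the Na⁺/Ca²⁺ exchanger. Other activators can raise the peak and still decay halfway within a few seconds. Your proposed score would penalize them for lacking an apparent side effect. Even CDN1163's peak may be inflated, so keep it just as evidence that the cells respond.

Subtract baseline from each peak and express the difference as a percentage of the plate's vehicle mean. Around 150% can be useful. Then find how long each well takes to lose half that rise, giving a lower bound if it never does. Set aside doses taking over roughly double the vehicle time, which is only a rule of thumb. Choose on amplitude and potency among the rest, and confirm with an ATPase assay.

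The slowing is documented under few conditions, and blaming the exchanger in your thesis would require measuring it directly.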